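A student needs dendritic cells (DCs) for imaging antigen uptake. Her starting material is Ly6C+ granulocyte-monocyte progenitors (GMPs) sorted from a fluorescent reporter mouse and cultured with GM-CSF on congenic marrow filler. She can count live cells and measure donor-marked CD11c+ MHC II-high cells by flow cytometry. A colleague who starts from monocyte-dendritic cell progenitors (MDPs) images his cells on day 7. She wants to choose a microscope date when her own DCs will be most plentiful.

Question 1: Should she borrow her colleague's date, perhaps adding two days?

She should plan a three-week culture instead. MDP-derived DCs peak by about day 7, but Ly6C+ GMPs are slow like other GMPs, whose DCs peak beyond the second week. The lag appears intrinsic, so more cells or extra GM-CSF should not be expected to remove it. Days 16–21 make a sensible provisional booking.

Question 2: How can she find the best day in her own medium?

She should seed 500–1,000 progenitors with 50,000 filler cells per well and replace half the GM-CSF medium twice a week. Because the estimate comes from just one laboratory, she should count replicates on days 7, 14, 17 and 21. The best day maximizes live cells × donor fraction × DC fraction among donor cells. A rising percentage alone can hide falling numbers.

Question 3: Which cells should go under the microscope?

She should collect loose cells by gentle pipetting and sort live donor CD11c+ MHC II-high cells. Most should be CD32b+, but MHC II-intermediate precursors also carry CD32b and must be excluded.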